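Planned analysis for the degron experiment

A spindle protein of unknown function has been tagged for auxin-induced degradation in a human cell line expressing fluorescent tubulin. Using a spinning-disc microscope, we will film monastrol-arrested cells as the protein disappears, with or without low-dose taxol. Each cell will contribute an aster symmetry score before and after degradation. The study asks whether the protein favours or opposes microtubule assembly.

Conventionally, taxol-sensitive loss of symmetry would mark the degraded protein as opposing growth, but removing an assembly-promoting protein can look identical, however rapid the removal. The movies will therefore establish only a contribution to spindle microtubule dynamics.

We will conclude that the protein favours assembly if degradation slows spindle rebuilding after chilling, allowing for starting remnants, and the purified protein stimulates tubulin polymerisation. The opposite pair of outcomes will mean that it opposes assembly.

Published experience is scant and not uniform, so these comparisons will also test whether the concern applies to our line.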